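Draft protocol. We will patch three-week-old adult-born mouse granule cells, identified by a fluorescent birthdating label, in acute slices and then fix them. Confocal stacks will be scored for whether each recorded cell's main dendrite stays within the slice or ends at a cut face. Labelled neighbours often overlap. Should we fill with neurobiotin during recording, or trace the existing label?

Comments. Patching a mature cell by mistake is the obvious worry, but the birthdating label deals with that.

Anatomy is also being read after live manipulation, and cells can respond by changing what we hoped to preserve. Drugs meant to hold ribosomes still can likewise reduce a partner protein's association, probably by provoking stress. Filled young granule cells can show about 45% fewer spines than perfused ones despite bright labelling, possibly through retraction. For spine counts, one would therefore trust ratios over densities and disregard the gains in sliced CA1.

That loss matters only if spines enter the score. A shaft is cut or intact however many spines it bears, so filling is suitable, and separates the cell from its neighbours.

1. Fill during recording as usual.
2. Fix and stain in a second colour.
3. Follow the main dendrite and score its ending.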